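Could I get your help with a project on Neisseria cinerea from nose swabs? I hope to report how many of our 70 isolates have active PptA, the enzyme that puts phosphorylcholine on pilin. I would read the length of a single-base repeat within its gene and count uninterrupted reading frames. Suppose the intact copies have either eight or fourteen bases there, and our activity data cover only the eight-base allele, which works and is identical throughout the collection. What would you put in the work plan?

Plan an assay for the fourteen-base group. In Neisseria meningitidis, PptA modifies pilin with an eight-base repeat but not detectably with eleven, although both are in frame. Whether N. cinerea has a similar exception is unsettled, but one would inflate your count.

Score eight ON, frameshifts OFF and fourteen unresolved. Blot denatured protein from a few independent fourteen-base isolates for phosphorylcholine, confirming pilin and resequencing the repeat. Provided active and frameshifted controls behave, call the length ON if consistently positive, call those isolates OFF if consistently negative, and otherwise keep it unresolved.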